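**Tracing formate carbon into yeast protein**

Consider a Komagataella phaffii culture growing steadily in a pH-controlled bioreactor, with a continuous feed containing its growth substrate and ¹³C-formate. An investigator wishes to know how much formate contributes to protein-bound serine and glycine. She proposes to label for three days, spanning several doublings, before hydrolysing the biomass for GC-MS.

Three days is appropriate. Prolonged formate labelling backfires in non-growing K. phaffii given formate alone, whose free metabolites lose label between 24 and 72 hours. This culture, however, is well fed and growing at controlled pH, and the measurement concerns protein. Assimilation continues, and newly made protein needs several doublings to outweigh the old: after three, only about an eighth predates the tracer.

The investigator should maintain the feed, harvest as scheduled, hydrolyse the washed biomass, and correct the amino acid isotope distributions for natural abundance.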